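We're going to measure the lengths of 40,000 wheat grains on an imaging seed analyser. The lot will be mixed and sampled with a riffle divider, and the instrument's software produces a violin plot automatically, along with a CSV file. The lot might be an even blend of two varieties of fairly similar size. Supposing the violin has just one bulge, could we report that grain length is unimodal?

Best answer: People will ask whether the sample is representative, but mixing and riffling take care of that.

I'd look at the automatic step between the measurements and the picture. Turning points into a curve blurs them, and blur can erase a small dip between close peaks. R's default `vioplot` can lose the dip between equal groups about 2.5 within-group SD apart, even with tens of thousands of points, probably for this reason. Whether your analyser does so is only a suspicion, but if it does, two similar varieties could pass as one.

So the bulge alone won't support "unimodal". Load the lengths from the CSV into R, make sure they aren't coarsely rounded, and run `diptest::dip.test`. Replot with `DataVisualizations::MDplot` and a fine histogram. A small p-value with two peaks would show that the built-in plot had hidden a mode. Otherwise, report "no evidence of multimodality", without claiming a single variety, since equal Gaussian groups under 2 SD apart really do have one mode.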